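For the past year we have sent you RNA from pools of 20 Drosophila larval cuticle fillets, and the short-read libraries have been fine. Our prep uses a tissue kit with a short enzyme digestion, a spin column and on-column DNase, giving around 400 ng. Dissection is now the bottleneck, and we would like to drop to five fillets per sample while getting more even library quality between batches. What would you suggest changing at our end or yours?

Five fillets should be workable. You can expect about 100 ng, which is enough for many stranded mRNA kits, so I'd keep your extraction chemistry and make a few small changes.

1. Put each fillet straight into lysis buffer with reducing agent, or freeze it on dry ice, so none waits in saline. Match larval stage and trimming, since each animal now counts for more.
2. Grind with a pestle or beads before digestion, and fix the digestion time and temperature. Uneven disruption is a likely source of variation. If your digestion precedes the guanidine buffer, move it afterwards, using a compatible protocol.
3. Use a micro column, keep the DNase step, and elute in about 15 µL into low-binding tubes.
4. Quantify by fluorometry, and bank samples at −80 °C so that each extraction batch includes every condition.
5. At our end, we should use one input, say 50 ng, with a fixed PCR cycle number, and prepare each experiment's libraries together. We should judge traces rather than RIN, because Drosophila 28S rRNA normally splits.

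Send three five-fillet pools and a previous 20-fillet RNA first, so we can compare duplication, genes detected and coverage. If yields fall below about 25 ng, use eight to ten fillets or move the whole experiment to a low-input method such as SMART-Seq.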